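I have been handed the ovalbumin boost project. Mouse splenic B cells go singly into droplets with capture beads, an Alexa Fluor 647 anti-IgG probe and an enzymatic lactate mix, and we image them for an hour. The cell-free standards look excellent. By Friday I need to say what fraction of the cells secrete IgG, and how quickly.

Those standards cannot settle compatibility, because live B cells plus lactate mix can destroy this dye, and bead-to-droplet ratios can hide it. I will first run boosted cells with and without mix, scoring whole-droplet loss as 100 × (first intensity − lowest later intensity) / first intensity. Anything above the median plus three standard deviations of occupied, mix-free droplets gets reported as IgG unmeasurable, never zero. Simply dropping those cells would favor low lactate producers. If they are numerous, Friday's frequency and rates must come from the mix-free run.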